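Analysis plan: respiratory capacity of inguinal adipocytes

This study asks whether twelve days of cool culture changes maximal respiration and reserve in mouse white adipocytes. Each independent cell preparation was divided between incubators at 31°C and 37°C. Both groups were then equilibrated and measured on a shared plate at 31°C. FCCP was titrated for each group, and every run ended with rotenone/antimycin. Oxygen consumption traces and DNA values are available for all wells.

A gain in capacity can be concealed when cool-adapted adipocytes are warmed to 37°C for measurement, because their FCCP maximum may then match that of controls while their basal rate stays high. Here, both groups were measured at 31°C. The adapted cells were never warmed, and the controls shared their assay conditions, so we will use the standard comparison.

For every well, we will subtract the rotenone/antimycin-resistant rate from the initial rate to obtain basal respiration, and from the highest FCCP rate to obtain maximal respiration. Using each well's own background allows for its possible elevation in adapted cells. Spare capacity will be the maximal value minus the basal value, and all three will be expressed per unit of DNA.

We will average replicate wells within each preparation and group, then report paired differences with 95% confidence intervals. A higher maximum will be read as greater capacity at 31°C. Similar maxima with a narrow interval will be read as little or no change at that temperature. No further run is required for this question.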